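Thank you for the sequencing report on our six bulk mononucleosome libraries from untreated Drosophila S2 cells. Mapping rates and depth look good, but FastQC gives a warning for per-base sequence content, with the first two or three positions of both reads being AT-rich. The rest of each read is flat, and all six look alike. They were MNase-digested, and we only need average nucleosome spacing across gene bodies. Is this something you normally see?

Yes, this is normal for MNase libraries, and you can go ahead with the analysis. MNase prefers to cut next to A or T, and both reads begin at a cut site, so their first few bases are AT-rich. FastQC expects roughly even composition at every position and flags the difference. A flat profile thereafter, consistent across all six libraries, is what you would hope to see.

There is no need to trim those bases or correct the bias for average spacing. They are real genomic sequence and mark the fragment ends, so removing them would not undo the enzyme's preference. Just trim any adapter as usual.

For spacing, keep properly paired reads with a mapping quality of at least 20 and inserts of about 130 to 180 bp. Take the fragment midpoints, orient genes by strand, and align them on the +1 nucleosome, or the TSS if +1 is poorly defined. Using genes longer than about 1.5 kb, smooth over 20 to 30 bp and regress the positions of the first four or five peaks against nucleosome number. The slope is your repeat length, which should be roughly 175 to 200 bp.

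That approach mainly reflects the well-phased 5′ ends of active genes. For whole gene bodies or silent genes, use a phasogram, which is a histogram of distances between midpoints out to 1 to 2 kb, and fit its peaks in the same way.

Calculate spacing separately for each library to get an error estimate. If one stands out, check its insert size distribution first, since the extent of digestion can shift the apparent spacing slightly.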